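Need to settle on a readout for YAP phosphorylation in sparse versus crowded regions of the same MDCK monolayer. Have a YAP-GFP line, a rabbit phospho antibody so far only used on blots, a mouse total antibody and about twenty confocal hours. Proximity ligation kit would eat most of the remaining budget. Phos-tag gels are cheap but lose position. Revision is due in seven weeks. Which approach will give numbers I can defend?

I'd use ratiometric phospho/total YAP immunofluorescence, provided the rabbit antibody passes a short validation, and back it with Phos-tag. I'd skip proximity ligation, which depends on the same untested antibody.

1. In weeks one and two, I'll spend about four confocal hours on validation. After 4% PFA and Triton, the phospho signal must disappear with lambda phosphatase and fall with YAP knockdown. Knockdown matters because these antibodies can also see TAZ.

2. In weeks three to five, I'll use twelve hours on three independent cultures, co-staining parental cells with both antibodies. I'll take z-stacks at fixed settings, since crowded cells are taller, and plot the background-subtracted whole-cell ratio against local density. Nuclear/cytoplasmic total YAP comes from the same images, and the culture is the unit for statistics.

3. Alongside that, I'll run Phos-tag gels on separate sparse and dense cultures for an independent estimate of the phosphorylated fraction.

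That leaves four hours for repeats and two weeks for writing. If the antibody hasn't passed by the end of week two, I'll map nuclear/cytoplasmic YAP, confirm it in the GFP line, and let the gels carry the phosphorylation claim. The imaging would then be reported strictly as localisation, which can change without phosphorylation changing.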